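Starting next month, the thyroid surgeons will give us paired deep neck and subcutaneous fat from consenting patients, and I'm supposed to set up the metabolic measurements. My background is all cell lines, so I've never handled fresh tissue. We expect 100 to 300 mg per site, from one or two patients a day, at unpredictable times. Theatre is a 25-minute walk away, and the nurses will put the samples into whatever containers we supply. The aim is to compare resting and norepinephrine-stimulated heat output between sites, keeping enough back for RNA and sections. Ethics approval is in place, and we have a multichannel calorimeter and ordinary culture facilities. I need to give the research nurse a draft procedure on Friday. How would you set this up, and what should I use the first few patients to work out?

Run each patient's pair fresh on arrival, and do all the cutting yourself so theatre's job stays simple. Supply site-labelled tubes containing 10 mL of sterile HEPES-buffered Medium 199, stored refrigerated. The nurse's draft could read:

- Bring two tubes to room temperature and phone us when surgery starts.
- Put each sample straight into its tube, ideally cut without diathermy. Do not use formalin, dry gauze or ice.
- Record study number, exact site and excision time, then phone for collection.

Work in a class II cabinet, treating tissue as potentially infectious. Trim clots and burnt edges, snap-freeze 30 to 50 mg for RNA and fix about 20 mg. Divide the rest into weighed 10 to 20 mg portions in medium with 2% fatty-acid-free BSA. Add vehicle or fresh 1 µM norepinephrine, both with ascorbate, just before sealing, ideally in duplicate. Record for three hours, keeping the calorimeter at 37°C between patients, and compare blank-subtracted µW/mg within each patient.

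Use the first four or five patients to establish:

- The smallest portion giving a clear subcutaneous signal. If it's weak, pool the duplicates.
- Whether transport needs a 37°C flask. Mouse fat keeps its resting output for hours in nutrient medium at 37°C, whereas ice lowers it even after rewarming. Human fat and room temperature are less certain, so split a few larger samples at collection and compare warm with room-temperature transport.
- Whether loading at 90 minutes or three hours changes resting or stimulated output. Compare absolute values, since a depressed baseline can inflate the fold response.
- Whether 10 µM norepinephrine works better.

Brown fat in the neck is patchy, so fix the measured pieces afterwards for UCP1 staining to help explain non-responders.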